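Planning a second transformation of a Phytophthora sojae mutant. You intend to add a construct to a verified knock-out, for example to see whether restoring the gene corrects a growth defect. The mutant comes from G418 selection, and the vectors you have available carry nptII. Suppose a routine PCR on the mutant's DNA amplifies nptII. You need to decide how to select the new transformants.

Diagnosis: The band alone is no reason to change markers. P. sojae knock-outs often become G418-sensitive during drug-free subculture while nptII DNA stays detectable, probably through silencing. A recipient with neither resistance nor detectable transcript can be selected with nptII again. One with slight growth and detectable transcript produces numerous false positives.

Action: First look at how the mutant was built. If nptII replaced the target gene, use a different marker. If it served only for selection, passage several verified mutants without G418.

Time off the drug does not qualify a line, so challenge each with 50 μg/ml G418, including wild type and a resistant line for comparison. Set aside every mutant that grows, however poorly. Examine the remainder by RT-PCR for nptII, with actin and a resistant line as controls, and keep one with no detectable transcript.

Introduce the construct and fresh nptII plasmid into protoplasts using PEG, and select at the same concentration. If you are restoring a gene removed by CRISPR, recode its guide sites with synonymous changes in case Cas9 and the guide persist.

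Verification: Reuse is established for gene replacement in a P7063 Avr1b-1 knock-out, but its reliability in other lines is not. Always treat a portion of the same protoplasts without plasmid and plate it on G418. Colonies confined to the plasmid-treated portion support reuse in your line.

Resistance does not prove the edit, so purify and genotype those colonies, then test expression of the restored gene. Correct insertions at Avr1b-1 are often weak or silent even in wild-type recipients, so do not blame that on the reused marker.

Decision: If every line gives background, first try a second marker that works in your strain, passing over hygromycin B, on which P. sojae can grow. Otherwise, use your sensitive, transcript-negative mutant and stay with G418.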